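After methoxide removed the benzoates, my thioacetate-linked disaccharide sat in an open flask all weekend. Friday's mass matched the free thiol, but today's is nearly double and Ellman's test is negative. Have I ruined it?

No, you have almost certainly made the disulfide, which is easily reduced. Methoxide removed the S-acetyl along with the benzoates, and thiolates oxidize readily in air. The neutral mass should be twice the thiol's minus 2, so the sodium adduct will be twice Friday's sodium adduct minus 25.

If the mixture is still basic, neutralize it with acidic resin, filter and concentrate. Dissolve it in degassed water or aqueous methanol, add 2 to 3 equivalents of TCEP adjusted to about pH 7, and stir under nitrogen for an hour at room temperature. The hydrochloride is quite acidic, so do check the pH. Return of the monomer by LC-MS confirms the diagnosis. If reduction stalls, try fresh TCEP or about 10 equivalents of DTT at pH 8.

Remove the reductant on C18 if your linker is retained, or by Bio-Gel P-2, with degassed eluent. Do this before repeating Ellman's test, because both reductants give a positive result themselves, and before maleimide coupling, where both interfere. Lyophilize the thiol and store it under argon at −20 °C.

If you aren't conjugating soon, leave it as the disulfide, which stores better, and reduce portions as needed. For attachment to gold, you can generally use the disulfide directly.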